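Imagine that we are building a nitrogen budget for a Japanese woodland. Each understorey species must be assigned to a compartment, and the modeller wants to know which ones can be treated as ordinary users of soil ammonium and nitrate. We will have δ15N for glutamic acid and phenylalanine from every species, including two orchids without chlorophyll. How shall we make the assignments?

Compare the orchids with their autotrophic neighbours one amino acid at a time, before you assign anything. Take shoots free of fungus, along with several autotrophs from the same two-metre square, and repeat across squares. For glutamic acid, subtract the neighbours' mean δ15N from the orchid's. Now do that for phenylalanine.

In a plant living entirely on fungi, expect each answer to be around ten per mil. Trophic position takes one amino acid away from the other, so that shared excess disappears and you get about one, or less. Your budget would then list the orchids as ordinary soil feeders.

Why are they enriched? That is unsettled. One untested idea is that deamination leaves the fungus's remaining phenylalanine heavy before the plant receives it. Alternatively, the plant might make its own amino acids from any supply rich in nitrogen-15, even ammonium. Our comparison cannot separate these accounts, and you perform it the same way under either.

If both excesses stand well clear of the neighbours' spread, give the orchids a compartment for nitrogen consistent with fungal supply, and leave its chemical form unspecified.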